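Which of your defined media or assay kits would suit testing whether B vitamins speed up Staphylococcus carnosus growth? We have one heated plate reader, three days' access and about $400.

I can't confirm specific products or prices, but I'd choose a defined medium with separate vitamins and skip assay kits, since your reader measures growth directly.

S. carnosus needs amino acids and some vitamins, so plain M9 won't do. Use a staphylococcal defined base with glucose, trace metals and vitamin-free casamino acids. Supplying thiamine, nicotinic acid and pantothenate at about 1 mg/L and biotin at 0.1 mg/L is a reasonable start. Borrowing stocks should keep you within $400.

Confirm growth beforehand, then compare the full mix, no vitamins and single omissions, with tryptic soy broth as a positive control. Wash cells twice, start 200 µL wells at OD600 0.02, and read every 10 minutes with shaking. Run a fresh culture each day and compare doubling times. Try 30°C, then 37°C, then repeat whichever shows more benefit. Biotin may speed S. aureus at 30°C yet do nothing at 37°C, but evidence is mixed, so check both for your species.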